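Seeing a brain-slice recording fade under a lamp, I would have blamed the voltage indicator. With Archon1, that may be wrong. Lamps excite it weakly, and the fading possibly comes from the tissue's natural fluorescence, averaged in with it. What I take from this is that a channel named after one molecule still collects from all the others.

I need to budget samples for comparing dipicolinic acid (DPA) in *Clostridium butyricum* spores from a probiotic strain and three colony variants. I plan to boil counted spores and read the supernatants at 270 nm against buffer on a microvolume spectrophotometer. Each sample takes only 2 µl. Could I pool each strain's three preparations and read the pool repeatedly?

My "DPA channel" would be just as undiscriminating, with proteins and nucleotides standing where the tissue glow stands. They could make a depleted variant look normal, and repeated drops would agree beautifully. Pooling would also hide differences in background between preparations.

In *C. difficile* mutants, negligible DPA can go with high A270 even in unboiled samples, so equal boiled readings don't establish equal DPA. I can only suspect the same of my variants, and must budget for finding out. I will keep the twelve preparations separate and make twenty-four tubes, one boiled for an hour and one held at 37°C from each. After pelleting, I will calculate boiled minus unboiled absorbance, and confirm it with 10 µl portions of every supernatant in a terbium fluorescence assay, including spiked controls.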